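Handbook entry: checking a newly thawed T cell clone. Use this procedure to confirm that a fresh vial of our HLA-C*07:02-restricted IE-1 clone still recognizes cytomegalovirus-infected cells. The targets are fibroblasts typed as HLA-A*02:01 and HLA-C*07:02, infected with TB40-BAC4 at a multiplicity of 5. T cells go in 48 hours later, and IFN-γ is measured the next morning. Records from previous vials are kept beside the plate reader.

1. Confirm the clone's restriction, because it determines what to expect. On this schedule, HLA-A*02:01-restricted pp65 responses can fall to background despite IFN-γ pretreatment and the absence of US2, US3 and US6. AD169 gives no warning of this, probably because its plentiful pp65 outpaces US11. Our clone uses HLA-C*07:02, which largely resists US11, so follow the normal routine.
2. Give the fibroblasts 300 U/mL IFN-γ for 72 hours before infection to strengthen recognition. Wash before co-culture so that added cytokine is not measured.
3. Plate uninfected and peptide-loaded targets to establish background and a positive reference.
4. Use the customary supernatant dilutions, since a clear signal is expected.
5. Calculate (infected − uninfected) / (peptide-loaded − uninfected) for comparison with previous vials. If only peptide works, stain for IE-1 to check infection.
6. Pilot timing, dose and effectors before adapting this page to a pp65 clone. Reports from other laboratories are mixed, and continuous co-culture with engineered T cells can yield pp65 responses to clinical-like strains.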